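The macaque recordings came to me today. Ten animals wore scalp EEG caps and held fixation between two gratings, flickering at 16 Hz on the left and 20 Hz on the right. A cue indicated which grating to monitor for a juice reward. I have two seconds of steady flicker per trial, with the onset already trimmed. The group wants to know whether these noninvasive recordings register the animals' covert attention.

My first thought is to take the strongest channels, averaged over cues. But that only finds where flicker drives the signal. In humans, attention can alter the response ipsilateral to a stimulus despite a contralateral peak. Support for that is thin, and I can't assume it holds in macaques, so I need a test that allows either side.

I'll take complex Fourier coefficients F at each tag and calculate |mean(F)|² across trials at every channel. That gives me an attended minus unattended power map per animal and grating.

Then comes a cluster permutation test. I'll keep paired t-values with p < .05 and add up neighbours sharing a sign, allowing connections over the midline. Ten animals permit 1,024 ways of flipping the signs of whole maps, so I'll run them all and record each largest absolute sum. With two tags, a real cluster must beat the 97.5th percentile.

Plotting the difference beside both conditions will show whether it sits away from the peak, though it won't identify a cortical source.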